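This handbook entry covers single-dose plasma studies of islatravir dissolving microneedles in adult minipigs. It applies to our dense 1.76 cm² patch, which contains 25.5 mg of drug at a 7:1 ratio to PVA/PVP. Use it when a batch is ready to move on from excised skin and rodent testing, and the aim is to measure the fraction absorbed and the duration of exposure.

1. Thumb-press ten patches onto the abdomen and cover them, so that they stay seated.
2. **Leave them for 48 hours.** The poorly soluble tips can take two days or more to dissolve in live minipigs. One day suffices in rats and gives substantial delivery in excised piglet skin, but here it yields less than 1% absorption. Two days dissolves most tips.
3. Collect plasma for at least five days, because drug stays detectable that long.
4. Inspect the removed tips and assay patches, dressings and skin wipes against unworn patches to check release. About 40% normally remains in the patches.
5. Divide plasma area under the curve per unit dose by its intravenous counterpart to obtain the fraction absorbed. Residue assays alone set only a maximum. Report animals individually, since values span roughly 5–60%.
6. For any altered patch, compare planned and doubled wear at matched sites on live minipigs, because timing may differ. If both leave little drug, keep the plan. If doubling leaves less, extend wear. If both leave most, try longer wear, better insertion or reformulation. Adopt the chosen time once plasma confirms lasting exposure.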